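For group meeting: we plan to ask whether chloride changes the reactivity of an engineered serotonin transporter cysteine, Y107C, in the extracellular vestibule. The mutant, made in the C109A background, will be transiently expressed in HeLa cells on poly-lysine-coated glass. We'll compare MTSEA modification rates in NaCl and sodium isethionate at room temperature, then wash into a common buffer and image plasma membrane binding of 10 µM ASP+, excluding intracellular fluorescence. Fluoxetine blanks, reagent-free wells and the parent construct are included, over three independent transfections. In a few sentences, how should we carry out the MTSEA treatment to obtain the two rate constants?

We could vary either time or concentration, since the unmodified fraction should decay exponentially with their product. A concentration series at one short exposure is easiest on coverslips, but it only gives a rate constant if the cells experience the concentration we think they do.

MTSEA hydrolyses over minutes in neutral buffer, so a long incubation would overstate the dose. Diluting a fresh, ice-cold aqueous stock immediately before a one-minute exposure makes that loss small. Isethionate offers no thiol to consume it, and with sodium and pH matched, the reagent should behave similarly in both solutions. Chloride may also affect ASP+ binding, but our common imaging buffer removes that from the comparison.

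Unlike the permanently charged MTSET, MTSEA crosses membranes as its neutral amine. It could therefore reach native cysteines from inside, which the C109A parent will reveal over the same doses. What the parent will not reveal is reagent consumed by the cells. A hundred thousand HeLa cells with millimolar glutathione hold something like a nanomole of thiol, whereas 200 µL of 1 µM MTSEA contains only a fifth of that. We do not know how much would enter within a minute, but a reactive vestibule cysteine puts us at low doses, where depletion is a real risk and could distort the two curves unequally. Flowing the solution largely removes it.

So we will equilibrate the cells in NaCl or sodium isethionate, then superfuse freshly diluted MTSEA in that same buffer for one minute, using separate coverslips for about seven concentrations spanning no effect to the plateau. We will stop by rapid washing, without a thiol quench that could undo the disulfide, and image in the common buffer. After subtracting fluoxetine blanks and normalising to each salt's reagent-free wells, we will fit an exponential with a plateau for each transfection. Each second-order constant is ln 2 divided by the product of exposure time and half-effective concentration. We are fairly confident this will compare the salts reliably.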